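Hydrogenating 7′-nitronaltrindole over Pd/C at 50 psi in HCl buffer gives a monochlorinated byproduct of the desired amine. Using HCl here therefore costs product and leaves an impurity whose amine could also react in a later coupling. How much forms is not established.

Leave out the HCl and use Raney nickel with hydrazine. This gives clean amine in good yield without chromatography, and it is faster, cheaper and easier to work up than Pd/C.

Dissolve 690 mg of the nitro compound in 30 mL of ethanol. Add 2 teaspoons of wet Raney nickel in portions, then 561 μL of hydrazine (7.7 equivalents) dropwise. Stir under nitrogen at room temperature for 1 hour, allowing gas to escape. Hydrazine is toxic and the catalyst is pyrophoric, so work in a hood and keep the filter cake wet.

If you prefer Pd/C, the first thing to try is replacing HCl with acetic acid. This gives a good yield and should prevent chlorination, though you should confirm that in your crude. Starting from the free base is a sensible precaution, because a hydrochloride salt brings chloride back.

The chlorine most likely comes from HCl, but its position and the mechanism are not established. It may substitute on the phenol ring. Alternatively, the hydroxylamine intermediate may lose water and capture chloride on the ring that carried the nitro group. That route needs no phenol, so other nitroarenes reduced in HCl are worth checking, although the finding here covers only 7′-nitronaltrindole.

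To check, run small Pd/C reductions of the free base to completion, one under your planned HCl conditions and one in acetic acid. Examine both crudes by positive-ion LC-MS for a separate peak with a 3:1 isotope pair 34 and 36 units above the amine (m/z 464/466 for 7′-aminonaltrindole). If neither shows it, proceed, but recheck the full-scale crude. If only the HCl run does, drop HCl. If both do, look for a chlorinated precursor or stray chloride. This detects chlorination but cannot reveal its site or mechanism.

Ordinary Pd/C hydrogenation cannot give this byproduct without a chlorine source, and over-reduction remains the first suspect for a +2 Da impurity with no chlorine pattern. The preceding Fischer indole step in HCl gives unchlorinated nitro compound after column purification, but whether its crude contains chlorinated material is not established.

For 7′-nitronaltrindole, choose Raney nickel with hydrazine, or try Pd/C in acetic acid if those reagents are unsuitable. For another nitroarene, run the check before scaling up in HCl.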